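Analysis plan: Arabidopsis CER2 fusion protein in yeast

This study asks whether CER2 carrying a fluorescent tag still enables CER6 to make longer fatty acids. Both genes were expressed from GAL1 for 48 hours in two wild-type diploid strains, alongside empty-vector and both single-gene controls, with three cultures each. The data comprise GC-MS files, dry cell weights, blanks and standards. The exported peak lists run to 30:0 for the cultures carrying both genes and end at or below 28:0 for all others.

Rationale. Galactose induction becomes a concern when a pair increases existing products without making a longer one. That pattern, which maize proteins can show, calls for a repeat with the GPD promoter on glucose for 72 hours before extension is ruled out. Here the pair already yields a product beyond those of every control. The regime has not concealed the activity in question, so we will analyze the existing GAL1 data in the ordinary way, without recloning.

Steps.

1. We will verify the 30:0 assignment by matching its retention time and mass spectrum to the authentic methyl ester standard, and inspect blanks for contamination and carryover.
2. We will establish the detection limit from the standards and examine the raw control traces at the same retention time. Comparable internal standard recovery will be required, so that poor extraction cannot explain an absent peak.
3. We will calculate each fatty acid as its peak area divided by the internal standard area, multiplied by the amount of internal standard, corrected for relative response and divided by dry cell weight.
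4. We will report the longest product and total very long chain fatty acids separately, showing each culture together with the mean and standard deviation of the amounts.
5. We will assess the two strains independently, with the second serving as confirmation.

Decision rule. We will conclude that tagged CER2 supports extension if verified 30:0 is reproducibly present with the pair and undetectable in all three controls in both strains.

Reporting. The promoter, medium, harvest time and hosts will accompany the result. We will describe 30:0 as the longest product observed under these conditions, since the question does not require an absolute maximum. The conclusion will apply to yeast and will make no claim of direct binding. Whether the fusion functions in Arabidopsis is a separate question for complementation of a cer2 mutant.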